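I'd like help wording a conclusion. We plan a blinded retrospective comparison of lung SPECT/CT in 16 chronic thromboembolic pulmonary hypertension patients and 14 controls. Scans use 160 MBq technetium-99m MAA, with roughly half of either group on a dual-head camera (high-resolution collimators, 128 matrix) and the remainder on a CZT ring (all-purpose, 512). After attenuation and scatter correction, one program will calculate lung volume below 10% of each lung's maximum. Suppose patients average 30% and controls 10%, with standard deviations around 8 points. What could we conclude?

MAA lodges in small pulmonary vessels in proportion to blood flow, so volume below 10% of the lung's maximum represents severely underperfused tissue. Resolution and noise affect both that maximum and the edges of defects, so the two cameras could give somewhat different fractions. To create a group difference, though, camera use would have to differ between patients and controls, and here both are split about evenly. Even a 10-point camera offset with a 60:40 versus 50:50 split would shift the comparison by only one point. Pooling mainly adds scatter, which is already included in your standard deviations.

The difference is 20 points with a standard error of about 2.9, so you could write: "Patients with chronic thromboembolic pulmonary hypertension had a substantially larger fraction of severely underperfused lung on SPECT/CT than controls (mean 30% versus 10%; difference 20 percentage points, approximate 95% confidence interval 14 to 26; p < 0.001), with defects defined as counts below 10% of each lung's maximum."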